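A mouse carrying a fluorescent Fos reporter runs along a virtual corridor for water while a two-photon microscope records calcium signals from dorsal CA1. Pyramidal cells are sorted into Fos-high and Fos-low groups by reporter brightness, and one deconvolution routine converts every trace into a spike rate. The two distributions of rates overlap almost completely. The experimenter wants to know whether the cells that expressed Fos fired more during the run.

Equal inferred rates here suggest that the Fos-high cells fired more, or in a different pattern. In slices, an action potential produces a smaller calcium transient in a Fos-induced CA1 pyramidal cell than in a non-induced one, although transient kinetics and intrinsic electrophysiology are similar. A shared routine therefore probably undercounts Fos-high spikes, however many cells are sampled.

No transferable correction exists, so the bias must be measured. Using the same indicator and expression method, image neighbouring induced and non-induced cells while triggering known spike counts, including bursts, in current clamp. Define g as integrated ΔF/F per spike in Fos-high cells divided by that in Fos-low cells. If responses are roughly linear, then:

True high-to-low firing ratio ≈ (high-to-low ratio of integrated ΔF/F per second) / g.

For example, if g were 0.8, equal signals would imply 25% more spikes. Propagate uncertainty across animals, and give a range if g varies with spike count.

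The evidence is limited to slices from young mice of one reporter line. In a running animal the direction is a working expectation, and distinguishing spike number from pattern requires electrophysiology.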